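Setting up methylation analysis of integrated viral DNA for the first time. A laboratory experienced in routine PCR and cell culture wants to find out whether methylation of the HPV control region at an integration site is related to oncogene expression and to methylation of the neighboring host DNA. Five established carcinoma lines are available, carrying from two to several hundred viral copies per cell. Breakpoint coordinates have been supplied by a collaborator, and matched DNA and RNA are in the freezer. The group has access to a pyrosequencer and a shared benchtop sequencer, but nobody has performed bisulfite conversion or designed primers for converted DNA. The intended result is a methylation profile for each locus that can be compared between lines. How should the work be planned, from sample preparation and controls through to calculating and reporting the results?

Use bisulfite amplicon sequencing across the junctions, since internal viral primers average all copies.

- Confirm breakpoints by Sanger sequencing.
- Check for unmapped virus-only arrays by single-cutter Southern blot (unit-length band), excluding episomes with a non-cutter. If present, don't assign internal methylation or total copies to the mapped locus.
- Kit-convert 500 ng DNA in duplicate, practicing on a low-copy line.
- Design 150 to 300 bp junction, control region and host amplicons in MethPrimer, avoiding primer CpGs. Use uracil-tolerant polymerase.
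- Include blanks and 0, 50 and 100% standards, made from whole-genome-amplified line DNA with and without M.SssI.
- Aim for 1,000 reads per amplicon and 99% non-CpG conversion, analyzing with Bismark.
- Compare total E6/E7 with each locus's fusion transcript by RT-qPCR with no-RT controls.

Report C/(C+T) per CpG alongside total and per-copy expression, treating five-line correlations as descriptive. Where the control region lies beyond amplicon reach of the junction, use native nanopore sequencing to link them.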